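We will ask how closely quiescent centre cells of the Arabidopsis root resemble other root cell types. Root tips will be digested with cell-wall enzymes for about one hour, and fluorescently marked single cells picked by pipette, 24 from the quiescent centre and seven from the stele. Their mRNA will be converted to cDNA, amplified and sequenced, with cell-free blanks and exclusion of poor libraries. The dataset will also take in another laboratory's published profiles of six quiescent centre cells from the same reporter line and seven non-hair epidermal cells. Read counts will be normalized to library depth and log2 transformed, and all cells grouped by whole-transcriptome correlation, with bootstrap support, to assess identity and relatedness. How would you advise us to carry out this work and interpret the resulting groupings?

I start with what each step adds to a cell's profile. The wall enzymes also induce wound responses, and the osmoticum and wait before picking add stress. Within one laboratory these are largely shared, and an hour is unlikely to erase identity, but another laboratory's treatment will leave a different imprint.

Then come the lysis buffer, tube walls, reverse transcriptase and polymerase, which determine which scarce transcripts survive and how strongly each is amplified. These biases affect thousands of genes consistently within a protocol, whereas identity rests on a smaller set. Depth normalization cannot remove gene-specific bias, and the log transformation gives substantial weight to detection versus dropout. Blanks will not reveal this, and bootstrapping will support a consistent artefact strongly.

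That effect could readily match or exceed the differences between root cell types. It is also confounded here, because all stele cells come from one laboratory and all epidermal cells from the other. Only the quiescent centre bridges them.

I would expect the main split to follow laboratory, with the published quiescent centre cells joining the epidermal cells ahead of their counterparts in the new data. I would not read that as kinship or as two quiescent centre states.

I would reprocess all reads identically, exclude known digestion-responsive genes, and check whether the two quiescent centre sets group together. I would assign identity using independently defined cell-type markers and make comparisons within each laboratory. To decide whether stele or epidermis is closer to the quiescent centre, I would collect all three types together under one protocol.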